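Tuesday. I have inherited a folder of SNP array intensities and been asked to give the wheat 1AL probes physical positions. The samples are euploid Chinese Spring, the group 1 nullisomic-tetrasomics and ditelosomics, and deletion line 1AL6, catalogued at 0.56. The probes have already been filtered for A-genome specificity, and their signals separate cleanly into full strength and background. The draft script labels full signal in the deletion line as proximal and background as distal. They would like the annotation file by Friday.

What catches my eye is that 1AL6 is the only deletion here. That line retains some markers from beyond 0.61. An array, just like PCR, detects sequence wherever it sits in the genome, while the catalogue figure only describes the visible chromosome. Full signal therefore cannot establish a proximal position, however clean the clusters look.

I need 1AL1 (0.17) and 1AL3 (0.61) hybridised too, with several known distal probes as checks. I will sort the samples by breakpoint and test whether each shorter arm lacks everything the longer ones lack. A line that reproducibly fails for several probes loses its boundary, and I will check its records.

If those two nest, signal in both gives centromere–0.17, signal only in 1AL3 gives 0.17–0.61, and signal in neither gives 0.61–1.00. Linkage positions should roughly agree.

For Friday, background probes get "distal", with no implied contiguity, and the others get "1AL, bin unresolved". The evidence on this stock is slim, so I will not guess an error rate for our lot.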